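**Background**

Anyone blotting for curli, a bacterial fibre, would expect the acid treatment that breaks it into detectable subunits in cultures to work in gut tissue too. However, tissue can need three rounds, possibly because debris protects the fibres. After just one, a positive sample may look negative. Success on exposed material does not establish that a reagent reaches an embedded target.

**Exercise**

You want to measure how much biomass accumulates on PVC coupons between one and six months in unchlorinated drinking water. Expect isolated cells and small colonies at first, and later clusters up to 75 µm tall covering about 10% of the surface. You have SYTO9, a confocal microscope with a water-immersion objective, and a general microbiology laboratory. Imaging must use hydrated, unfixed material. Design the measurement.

**Solution**

The target becomes more deeply embedded as the experiment proceeds. Young coupons resemble the cultures, old clusters resemble the tissue, and dye takes the place of acid. Staining that suits the first month may therefore undercount the sixth and conceal growth.

Even thin, sparse films can have clusters that stain only at the rim, probably through limited dye entry. Cells may increase four- to tenfold with biovolume unchanged.

Pilot on your most developed biofilm, increasing dye concentration or time until interiors stop brightening, with sterile coupons for background. This should help, but needs validation, because light loss or real cavities can also darken cores.

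At each sampling, split the coupons. Image one piece and inspect XZ and YZ sections through its largest clusters. Sonicate the other for three minutes in filtered, dechlorinated water, then scrape, rinse and pool. Measure cell counts and intracellular ATP, converting each as concentration × pooled volume ÷ sampled area. If clusters remain hollow, report biovolume as a minimum and estimate accumulation from these measurements.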